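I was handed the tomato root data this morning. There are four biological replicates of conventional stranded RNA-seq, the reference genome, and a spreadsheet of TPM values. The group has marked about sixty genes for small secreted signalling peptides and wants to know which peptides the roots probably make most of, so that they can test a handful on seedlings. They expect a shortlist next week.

What I need is the amount of RNA that actually encodes each peptide. The spreadsheet measures whole transcripts. If a gene's reads pile up in a long 3′ UTR and mostly miss its small coding sequence, I could recommend a peptide that is barely there. I don't know whether that happens in tomato, so I'll have to look.

I'll start from spliced genome alignments and correct any faulty coding boundaries. For each gene, I'll total the bases aligned to the coding sequence and divide by its length, with overlapping mates counted once and ambiguous reads apportioned. Then I'll scale these depths to sum to a million over all coding genes, average the replicates, and sort.

Next I need coverage plots for the top genes and those that change places sharply. Is the mature peptide region covered? Even coverage should leave the two orders much alike. Wherever UTR reads separate them, I'll trust the coding order.

My report should call this an unbenchmarked RNA proxy and suggest mass spectrometry of root exudate.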